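The difference between drug and vehicle sums every process that the drug disturbs. In dendrites, blocking N-type calcium channels also reduces the activity of partner potassium channels. The electrical spike lengthens, and total calcium entry rises when it was expected to fall.

Likewise, ivermectin is given to mice to silence neurons carrying an engineered channel. High doses reduce sleep even without that channel, so the targeted neurons can falsely appear to promote sleep. Each readout has a second, overlooked input.

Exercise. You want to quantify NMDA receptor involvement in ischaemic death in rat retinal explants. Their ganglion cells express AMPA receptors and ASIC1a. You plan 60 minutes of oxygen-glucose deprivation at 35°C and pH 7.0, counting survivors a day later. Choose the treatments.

Solution. Involvement will be inferred from a drug difference, which shrinks if the drug also encourages damage. Survival replaces calcium or sleep as the readout, and the acid-sensing channel ASIC1a is the likely second input. Near pH 7.0 it is potentiated by glutamate and by the L-isomer in DL-AP5. Suspect an underestimate, although this needs testing in retina.

Choose 50 µM pure D-AP5. That removes the direct side action, but an indirect one may remain, as in dendrites: clean blockers can raise glutamate in deprived neuronal cultures and worsen ASIC-dependent death. Therefore measure medium glutamate, and cross vehicle and D-AP5 with ASIC1a inhibition by 100 ng/mL psalmotoxin-1. A masked NMDA contribution should emerge as protection once ASIC1a is inhibited.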